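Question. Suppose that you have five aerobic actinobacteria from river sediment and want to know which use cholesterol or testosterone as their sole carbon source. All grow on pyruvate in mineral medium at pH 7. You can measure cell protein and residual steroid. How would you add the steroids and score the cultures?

Model answer. Several dissimilar cases must pass through one assay, and any fixed setting will misrepresent those it fits badly. In walking analysis, likewise, a time window that captures the rise of one signal's curve cuts another's short. Here, a fixed delivery method could make real degraders appear unable to grow.

Which solubilizer works is specific to each strain and steroid, for reasons still unknown. Neither water solubility nor success on the other steroid is a guide, and the carriers cannot replace each other. I would test all ten pairs at 0.5–1 mM with no carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, first checking tolerance on pyruvate. A positive requires reproducible growth above a steroid-free control, plus removal relative to an uninoculated control, in any one condition. A negative requires failure in all three.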